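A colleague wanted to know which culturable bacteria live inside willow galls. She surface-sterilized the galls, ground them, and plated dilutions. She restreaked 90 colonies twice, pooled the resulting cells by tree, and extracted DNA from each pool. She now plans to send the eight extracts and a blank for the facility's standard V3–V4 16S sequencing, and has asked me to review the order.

The order is fine. DNA taken directly from galls is mostly plant, so chloroplast and mitochondrial sequences can swamp the bacterial reads. That material calls for a pilot with chloroplast-discriminating V5–V7 primers and size selection, since success varies between labs and tissues. If host reads stay high, host-matched blocking oligos with 3′ C3 spacers go into the first PCR.

Her DNA came from restreaked colonies, which left the willow tissue behind. She should submit the samples as planned and confirm during routine classification that the reads are bacterial.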